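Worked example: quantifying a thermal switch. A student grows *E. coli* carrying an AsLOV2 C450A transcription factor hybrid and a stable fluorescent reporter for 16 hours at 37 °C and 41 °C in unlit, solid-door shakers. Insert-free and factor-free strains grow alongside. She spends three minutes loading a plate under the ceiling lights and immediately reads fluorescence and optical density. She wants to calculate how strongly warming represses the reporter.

The cultures met room light for only three minutes, after the reporter had accumulated. Exposure time deserves a glance with any C450A hybrid, because hours of continuous blue light, such as 6 W/m² overnight, can inactivate the protein and conceal its thermal response. Here growth took place in darkness. Plate loading delivers a tiny dose and leaves almost no time for a change in transcription to alter the amount of stable reporter. The ordinary calculation therefore applies, with no light correction or repeat experiment.

Subtract the medium blanks and divide each well's fluorescence by its optical density. Average the replicates, then divide the hybrid's value at 37 °C by its value at 41 °C. This quotient is the fold repression caused by warming.

Calculate the same quotient for the insert-free strain to assess general effects of temperature on expression, and use the factor-free strain to locate background. If the warmed hybrid approaches background while the insert-free strain remains bright, the student can report thermal switching of the hybrid.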